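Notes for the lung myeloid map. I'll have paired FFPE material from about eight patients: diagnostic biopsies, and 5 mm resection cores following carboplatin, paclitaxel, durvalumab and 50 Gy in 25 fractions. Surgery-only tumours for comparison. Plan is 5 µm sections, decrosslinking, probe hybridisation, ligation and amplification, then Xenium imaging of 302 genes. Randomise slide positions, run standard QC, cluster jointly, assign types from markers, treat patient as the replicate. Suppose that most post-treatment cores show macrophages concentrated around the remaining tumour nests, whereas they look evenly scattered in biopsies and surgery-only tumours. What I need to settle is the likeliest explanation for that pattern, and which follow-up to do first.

Could treatment damage make Xenium invent this pattern? Necrotic areas will give fewer transcripts, but the probes need only short RNA fragments, and macrophages and tumour cells are each identified by several distinct markers. Poor RNA mainly produces unassigned cells, which QC will reveal. It is unlikely to create coherent macrophage profiles around nests in most patients, so I can take the arrangement as real.

The paired biopsies argue against a pre-existing pattern, and the surgery-only tumours argue against an effect of resection or larger samples. Chemoradiotherapy leaves dying and stressed tumour cells, which release signals that attract and retain phagocytes. This design cannot separate the contributions of the individual treatments or show whether the macrophages help or hinder tumour survival.

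The likeliest explanation is treatment-induced recruitment and retention of macrophages clearing injured tumour. First, I'll stain adjacent sections for CD68, pan-cytokeratin and cleaved caspase-3, alongside H&E, and test patient by patient whether macrophage density and engulfed tumour material track local cell death.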